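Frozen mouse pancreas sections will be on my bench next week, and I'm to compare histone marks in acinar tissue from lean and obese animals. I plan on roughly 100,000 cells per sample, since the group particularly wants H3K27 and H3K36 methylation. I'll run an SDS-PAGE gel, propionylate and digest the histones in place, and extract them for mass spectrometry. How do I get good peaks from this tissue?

The cell count is reasonable, so labeling is my priority. Carrying over the in-solution phenyl isocyanate conditions (1%, 60 minutes) would waste signal, since a fair share of these gel-extracted peptides would never acquire the label I quantify them by.

Raising both strength and time gets more labeled, though I won't assume all. Each pancreas digest, in 10 µl at pH 8.5, will have 90 minutes at 37 °C with 3 µl of 5% reagent. I'll mix that immediately beforehand in the hood, using 5 µl in 95 µl of acetonitrile.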